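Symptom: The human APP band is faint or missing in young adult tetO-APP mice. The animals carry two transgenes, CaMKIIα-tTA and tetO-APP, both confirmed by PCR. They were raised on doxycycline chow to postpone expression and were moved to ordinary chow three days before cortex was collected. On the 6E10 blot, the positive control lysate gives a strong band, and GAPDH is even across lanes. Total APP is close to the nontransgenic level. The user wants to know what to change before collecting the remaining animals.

Such blots arise when tissue is collected before doxycycline has cleared. The drug prevents tTA from binding tetO, and after prolonged feeding, expression can take weeks to recover. Three days is too early to judge the line.

A similar blank lane deserves a different response when CreER must activate a Cre-dependent tTA converter. In an untested cross of that kind, even the strongly promoted ztTA can fail outright, and ROSA-LNL-tTA is the better starting choice for neuronal APP. These mice make tTA directly from the CaMKIIα promoter. They have no converter or stop cassette, so proceed with an ordinary washout time course.

Move the remaining mice to clean cages and confirm that no medicated food remains. Collect a few at two, four and eight weeks after withdrawal. Repeat the 6E10 blot with the positive lysate, adding a double transgenic never given doxycycline if available. Quantify total APP with Y188 as APP/GAPDH divided by the mean nontransgenic ratio. Schedule the experiment for when expression levels off, which may be below the level in mice that were never suppressed.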